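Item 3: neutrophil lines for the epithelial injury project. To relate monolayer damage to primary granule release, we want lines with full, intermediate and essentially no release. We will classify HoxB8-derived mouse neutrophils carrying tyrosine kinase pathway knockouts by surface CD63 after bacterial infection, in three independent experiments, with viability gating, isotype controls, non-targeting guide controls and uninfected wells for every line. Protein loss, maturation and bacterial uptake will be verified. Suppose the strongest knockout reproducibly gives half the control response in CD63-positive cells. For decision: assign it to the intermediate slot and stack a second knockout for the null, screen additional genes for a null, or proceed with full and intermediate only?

Half the control response, reproduced three times, would be a real effect on surface CD63. Viability gating limits staining of leaky cells, isotypes and uninfected wells cover background, and the guide, protein, maturation and uptake checks address failed editing or cells that never engage bacteria. What remains is whether half the CD63 response means half the release.

CD63 earned its place as a marker in mature blood neutrophils, typically given soluble stimuli, where abundant primary granules fuse with the surface and discharge their contents. Your cells are differentiated in culture, where granule loading can be incomplete despite mature surface markers, and they are meeting bacteria. CD63 also resides in late endosomes and lysosomes, which can reach the surface during phagocytosis or repair of bacterial membrane damage. That could produce an infection-dependent signal in living cells with little primary granule secretion, and none of your controls would subtract it. The percentage positive also counts cells crossing a threshold, without showing how much each one released.

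So the strongest knockout could be a true intermediate, or it could already be your null, sitting on a floor of unrelated CD63. If that floor exists, stacking knockouts or screening more genes could take months and never reach zero, while settling for two lines could leave a null mislabelled as intermediate. Each option depends on the same untested conversion.

The monolayer encounters released cargo, so I would measure myeloperoxidase protein in supernatants from the existing lines under the same infection conditions. Include matched cell lysates, to distinguish poor loading from poor secretion, and supernatant LDH, because gating cannot remove cargo spilled by dead cells.

If the knockout releases no more than uninfected cells while controls respond clearly, make it the null and look among the weaker knockouts for the intermediate. If it releases roughly half, assign it to the intermediate slot and stack a second knockout. If release is near normal, screen further genes using cargo as the readout. For item 3, record that assignment and new editing wait for that measurement.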